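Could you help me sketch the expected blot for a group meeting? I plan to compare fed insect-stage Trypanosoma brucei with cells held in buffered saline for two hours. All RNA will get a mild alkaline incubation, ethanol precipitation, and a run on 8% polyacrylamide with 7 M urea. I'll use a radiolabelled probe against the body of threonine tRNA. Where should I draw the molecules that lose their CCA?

People usually ask first whether attached amino acid will add a band, but your alkaline incubation removes it.

The delicate part is turning a tiny change in length into a predicted position. A gel responds to shape as well as size, and stable hairpins can outlast a denaturant, so shortening a molecule does not guarantee that it speeds up. Your tail is only about 4% of the tRNA. If you look for the product underneath the mature band, you will miss it, and may dismiss the real one as a precursor.

Draw it slightly above. With your organism and gel, threonine tRNA missing those three nucleotides runs more slowly than intact tRNA. Altered folding may be responsible, though that hasn't been established.

Then let the 3′ ends decide the final labels. Add CCA-adding enzyme to some starved-cell RNA, which should bring the upper band down to the mature position. Include a refed lane, where that band should vanish quickly, and check that sequencing shows more tailless reads in the starved sample. Leader and trailer probes should leave the band unlit.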